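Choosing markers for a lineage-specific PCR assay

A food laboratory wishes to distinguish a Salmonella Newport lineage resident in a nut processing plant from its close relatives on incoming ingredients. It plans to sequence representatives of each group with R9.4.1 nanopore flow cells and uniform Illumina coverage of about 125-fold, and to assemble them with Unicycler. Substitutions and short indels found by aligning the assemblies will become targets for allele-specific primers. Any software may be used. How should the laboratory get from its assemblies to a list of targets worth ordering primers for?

A marker is useful only if the difference exists in the bacteria. An assembly error looks like a variant in an alignment, and among close relatives a few dozen errors can rival the true differences in number. The most important preparation is therefore polishing, the correction of each assembly against its reads.

It is tempting to use only an Illumina-based polisher such as NextPolish. In closely related Salmonella Newport genomes assembled by Unicycler from these read types, that leaves a few dozen errors apiece. Running the nanopore-based polisher medaka beforehand reduces the final count to a handful. The step is easily rejected by mistake, since medaka initially drives errors from tens to a couple of thousand. NextPolish then reverses that damage.

Proceed as follows.

1. Assemble each isolate with Unicycler, using both read sets.
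2. Run a single round of medaka with that isolate's nanopore reads, selecting the model for the basecaller used. This takes minutes. Do not pick markers from this intermediate sequence.
3. Run four rounds of NextPolish with the isolate's Illumina reads, feeding each output into the next round. One round often suffices, and four rounds of POLCA serve about equally well. Do not substitute Pilon or ntEdit, with which medaka leaves tens and thousands of extra errors respectively.
4. Add no further polishers. In these genomes the long-read tool Racon changes little before medaka and adds errors after it, while the short-read tool Polypolish gains nothing after NextPolish and can add errors.
5. Align the finished genomes, for example with MUMmer, and list positions at which all resident isolates share an allele absent from the others.
6. Discard candidates in repeats or poorly supported regions, since the low error counts do not extend to sequence that cannot be scored reliably.

Design the primers against the candidates that remain.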